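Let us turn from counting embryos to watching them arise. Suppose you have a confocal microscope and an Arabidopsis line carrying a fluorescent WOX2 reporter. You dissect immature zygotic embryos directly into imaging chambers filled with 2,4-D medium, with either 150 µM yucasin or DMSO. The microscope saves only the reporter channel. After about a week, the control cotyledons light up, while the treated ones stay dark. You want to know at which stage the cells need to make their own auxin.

A hasty reading would say that cells cannot acquire embryo identity without making auxin, but you may have been filming dead tissue. Yucasin can kill every explant when exposure starts at dissection. Your bright controls cannot exclude that, because they never met the drug. Until you know whether the treated explants grew or bleached and arrested, the movie is inconclusive.

So repeat it, and give every embryo one day on 2,4-D medium without yucasin. Then move both groups into their chambers, with inhibitor or matched 0.1% DMSO. Treatment still begins about five days before new embryo identity is detectable. Follow survival and growth in ordinary light as well, especially since the lethality is known from only one laboratory.

Now image on days 5–9. Normally, a weak signal appears on days 6–7 and strengthens a day or two later. In living treated explants, expect it to appear and then fade. That points to maintenance of identity, which is quite a different conclusion, although auxin from the first day or residual synthesis could still help initiation.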